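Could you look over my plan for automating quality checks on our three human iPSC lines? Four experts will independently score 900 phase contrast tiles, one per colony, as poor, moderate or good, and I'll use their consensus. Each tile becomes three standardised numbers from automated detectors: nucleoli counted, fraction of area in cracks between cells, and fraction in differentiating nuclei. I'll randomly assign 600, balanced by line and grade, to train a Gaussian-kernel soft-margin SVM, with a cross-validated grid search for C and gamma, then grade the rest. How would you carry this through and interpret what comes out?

The first consideration is whether a Gaussian kernel could memorise 600 tiles. It can with large C and gamma, but those settings score badly in cross-validation and would be rejected. With only three features and roughly 200 examples per grade, if grades are similarly common, the space is well sampled for a smooth boundary. Overfitting should cost a few percentage points at most, and the 300 untouched tiles would expose anything larger.

Leakage is the other candidate. One tile per colony prevents the same colony from appearing on both sides of the split. Shared plates or imaging sessions could flatter the result slightly, but three morphological measurements leave little room to memorise batches. The test does describe these three lines under these imaging conditions, which is the intended use.

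The plan is sound as it stands. Fix the consensus rule and detector settings first, and standardise using training data only. Run stratified five-fold cross-validation over a logarithmic grid, for example C from 0.01 to 1,000 and gamma from 0.001 to 10, using one-versus-one classification and balanced accuracy. Prefer the smoother model among near ties, refit on all 600 tiles, and grade the 300 once.

Report the confusion matrix, recall for each grade and accuracy for each line. An overall accuracy of 85%, for illustration, would carry a 95% interval of roughly four points either way, widening to about seven per line. Compare this with always guessing the commonest grade and with each expert's agreement with the other three. Test performance should lie close to the cross-validated figure, with most errors between neighbouring grades. Agreement approaching that of the experts, with few poor colonies called good, would justify automating their morphological grading for these lines.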